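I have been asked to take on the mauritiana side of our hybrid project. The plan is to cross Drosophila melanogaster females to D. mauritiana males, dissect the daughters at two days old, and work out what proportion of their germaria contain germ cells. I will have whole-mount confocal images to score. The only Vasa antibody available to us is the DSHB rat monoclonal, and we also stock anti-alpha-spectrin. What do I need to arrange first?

My count depends on a dark germarium really being empty. That assumption fails in daughters of melanogaster Hmr^2 mothers and simulans w.501 fathers, where this monoclonal misses germ cells through stage 3. It does not recognize simulans Vasa, and the melanogaster copy probably comes on late. It is not established whether mauritiana hybrids share the problem. I would simply use an antibody validated against both parents if we had one, but since we don't, I need a small pilot.

I'll stain a few hybrid ovaries beside pure melanogaster ovaries, giving both the monoclonal and anti-alpha-spectrin. Spectrosomes will lead me to stem cells and cystoblasts, and branched fusomes to dividing cysts. Then I'll ask whether those particular cells show Vasa. Bright older egg chambers won't settle it, since they also stain in the simulans hybrids.

Reliable Vasa signal in those cells in both samples means I keep the monoclonal. No signal in either means I repair my protocol. If only the hybrid cells are dark, I'll request an antibody that stains both melanogaster and mauritiana germaria and do the count with that.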